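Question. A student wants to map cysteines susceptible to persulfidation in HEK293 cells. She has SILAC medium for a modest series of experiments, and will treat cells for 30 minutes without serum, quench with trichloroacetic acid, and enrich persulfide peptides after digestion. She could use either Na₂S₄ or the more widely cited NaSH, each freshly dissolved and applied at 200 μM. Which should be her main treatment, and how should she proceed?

Model answer. The options differ in whether the substance added is ready to react. A ready reagent begins work at once, whereas one that awaits conversion depends on what the system can accomplish before the experiment stops.

Polysulfide transfers sulfur directly to reduced thiols, and sulfide cannot. With NaSH, she therefore risks missing most susceptible sites. The failure would be easy to overlook, because even untreated cells yield many enriched peptides.

She should choose Na₂S₄. At this dose and time in HEK293, it can raise the great majority of quantified sites while sulfide salts raise almost none. The chemistry probably contributes, but the site-level evidence comes from one line. Other labs find that sulfide raises total persulfidation in other cells within 1 to 24 hours, and the source of that disagreement is untested. She should thus begin with a small trial of both donors against vehicle in her own cells.

For the map, she should run four replicates with label swaps and divide each ratio by the median for non-cysteine peptides in the unenriched input. She can then accept cysteine peptides quantified in three replicates that rise at least 1.3-fold with p ≤ 0.05.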